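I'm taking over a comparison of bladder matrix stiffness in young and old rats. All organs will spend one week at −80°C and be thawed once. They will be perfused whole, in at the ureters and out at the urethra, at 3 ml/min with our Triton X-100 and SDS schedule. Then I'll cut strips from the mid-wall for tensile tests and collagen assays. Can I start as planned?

Freezing can affect mechanics, but both ages get the same single cycle, so that isn't my main concern.

I'm less comfortable that the preparation loads the very material I mean to test. A compliant vessel with a restricted drain stays inflated as long as the pump runs. Hours of that probably disrupt its fibre network, while the retained liquid probably redeposits debris.

With the urethra as the drain, rat bladders thin, lose about half their collagen and retain extra DNA. My collagen values would be too low, and my stresses would be calculated from an altered thickness. Nor can I assume that the damage cancels, since young and old walls may stretch differently. I could report an age effect made by the rig, or erase a real one.

So it needs one change before I start. I'll cut the apex off every bladder, at the same relative level, so that detergent drains freely and the mid-wall is spared for strips. Then I'll run 1% Triton for 6 hours, water for 1, 1% SDS for 2 and water for 24. I'll check pilot scaffolds of each age against native thickness and collagen, and open the outlet further on any bladder that begins to bulge.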